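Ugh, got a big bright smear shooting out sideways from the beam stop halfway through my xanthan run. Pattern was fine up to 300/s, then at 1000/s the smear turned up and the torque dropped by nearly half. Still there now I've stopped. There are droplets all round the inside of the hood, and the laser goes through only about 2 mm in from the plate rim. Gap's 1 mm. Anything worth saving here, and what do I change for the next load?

You've almost certainly thrown sample out of the gap at 1000/s. That explains the droplets and lost torque, and the smear is light refracted by a meniscus or air pocket now in the beam. Torque depends so strongly on radius that losing the outer 15 to 20% roughly halves it, easily enough to reach your laser position.

The data up to 300/s are worth keeping, provided the torque was steady at each step and the viscosity curve is smooth. Check the last 300/s frames for the first hint of a streak. Discard everything from the 1000/s step onward, including any recovery measurements, since background subtraction can't fix an underfilled gap.

Clean the plates, hood and any splashed optics, take a new background, and load fresh, bubble-free solution. Reduce the gap to 0.3 to 0.5 mm and trim the edge neatly. At 0.3 mm, 1000/s needs the same rotation speed that 300/s did at 1 mm, and surface tension holds the edge better. Rezero carefully at the test temperature, as gap errors now matter more, and expect weaker scattering from the shorter path. Move the beam further in if you can, remembering that the local shear rate between parallel plates is proportional to radius.

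Collect the low rates first, then go through 400, 550, 750 and 1000/s, holding only long enough for steady torque and an image. Film the rim with a phone and stop if it ripples or the torque falls at constant rate. Finish by repeating 100/s: agreement within about 5% is good evidence that the sample stayed put.

If it still escapes, elastic edge instability may be setting the limit. Stop at the highest stable rate, or use a transparent Couette or slit cell if you really need 1000/s.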